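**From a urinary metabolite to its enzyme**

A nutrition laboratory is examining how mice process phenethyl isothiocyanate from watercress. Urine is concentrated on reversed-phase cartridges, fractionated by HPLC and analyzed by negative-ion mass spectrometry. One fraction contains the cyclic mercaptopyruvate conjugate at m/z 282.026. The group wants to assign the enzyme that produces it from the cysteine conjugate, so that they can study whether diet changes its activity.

Transamination is the proposed route in mammals, but an isolated product cannot prove it. The same hydroxy compound may form spontaneously during cleanup from a 4-amino analogue, 0.984 Da lighter, in which the cysteine nitrogen is still present. This behavior is known only for sulforaphane metabolites from one beetle, so its relevance to mice has to be tested.

The most informative sample is freshly voided urine, analyzed by LC-MS before any cartridge step. Search for an earlier peak at m/z 281.042, using urine from mice on a precursor-free diet as the blank. Follow the same sample through purification. A shift of signal from the lighter compound to the heavier one indicates conversion.

Trace the nitrogen by giving conjugate made from [¹³C₃,¹⁵N]cysteine. If the lighter compound gains four daltons while the hydroxy compound gains three, enzymes that oxidize amino groups deserve priority, although transamination may also occur. Check liver or kidney extracts for dependence on oxygen or a keto acid. Aminotransferases remain the choice when a keto acid is required and fresh urine and short incubations both lack the analogue.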